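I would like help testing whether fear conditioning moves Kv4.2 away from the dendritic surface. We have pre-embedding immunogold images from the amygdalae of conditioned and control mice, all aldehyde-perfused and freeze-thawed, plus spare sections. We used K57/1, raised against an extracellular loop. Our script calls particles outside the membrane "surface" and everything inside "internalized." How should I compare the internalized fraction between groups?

Change the classification before comparing anything. In tissue fixed like yours, K57/1 labels the cytoplasmic side of the plasma membrane despite its immunogen. Your script would call most membrane label internalized, which could hide a real redistribution.

1. With group identities concealed, measure signed particle distances from cleanly cross-sectioned membranes. Expect a peak just inside, and check that it lies there in every animal.
2. Validate that peak, since the evidence for this behavior is qualitative and narrow. It should match a Kv4.2 C-terminal antibody on your spare sections and disappear in identically processed knockout tissue. Confirm the compartment with peroxidase.
3. Define one membrane band covering the observed peak, and apply it to both groups. Call its background-corrected count M, and the corrected count deeper in the cytoplasm C.
4. Calculate C/(M + C) and M per micrometer of membrane for each mouse, sampling dendrites of similar caliber.
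5. Compare groups with mice as replicates.

Describe M as membrane-associated label, because gold cannot reliably separate surface channels from those in vesicles immediately beneath the membrane.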